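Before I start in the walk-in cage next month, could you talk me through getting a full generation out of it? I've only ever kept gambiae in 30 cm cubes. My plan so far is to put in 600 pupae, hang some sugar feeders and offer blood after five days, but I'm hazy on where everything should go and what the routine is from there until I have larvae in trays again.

Your plan will work, but mosquitoes that bump into everything in a cube have to find it in a walk-in, so placement and lighting matter. Allow about two weeks from pupae to larvae, and keep a cube going as backup.

Run the cage empty first, checking for 27 °C and 75 to 80% humidity at floor level. Use a 12:12 light cycle with 30 to 60 minutes of dawn and dusk. To encourage swarming, lay a black square about 50 cm across on a pale background in the open centre. Put two or three dark, damp shelters along the walls, such as terracotta pots on their sides. Hang four feeders of 10% sugar, some beside the shelters, and change them twice weekly.

Set the pupae out in several shallow cups near the shelters, protected from ants. Count your five days from emergence, and watch for swarms at dusk. If you see none, dissect 20 spermathecae. If fewer than about 70% contain sperm, adjust the light or marker and allow two more nights.

Remove sugar about six hours before feeding. Offer two membrane feeders at 37 °C near the shelters for an hour at dusk, with a worn sock beside each as a lure. Restore sugar afterwards, and feed again two days later if many missed out.

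Two to three days after blood, put three or four wide, dark dishes on the floor near the shelters, lined with filter paper and holding 1 cm of rearing water. Mop up puddles, which compete for eggs. If the floor is reflective, aim a dim lamp at the dishes all night, because in darkness females often lay on shiny metal, probably mistaking it for water. There is no established brightness, so start with the faintest light that picks out the dishes, powered independently of the room timer. Collect each morning for two days, expecting several thousand, and check the floor for eggs. If you find many there, adjust the lamp or try a matte floor covering. If eggs are still scarce, aspirate gravid females into a cube to lay.

Rinse eggs into trays edged with filter paper so they don't strand and dry. They hatch in about two days. Thin to roughly 200 to 250 larvae per litre, feed finely ground fish food, and clear out the old adults before restocking.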